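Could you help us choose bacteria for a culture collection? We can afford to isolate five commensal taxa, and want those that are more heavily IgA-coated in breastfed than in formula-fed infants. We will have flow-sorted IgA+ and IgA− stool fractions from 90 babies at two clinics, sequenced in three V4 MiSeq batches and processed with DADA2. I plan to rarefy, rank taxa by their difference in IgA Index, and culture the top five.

Before committing to that ranking, account for how unevenly each baby's two fractions were sequenced. The overall index profile varies with that unevenness despite rarefaction, for reasons that remain unknown, so your shortlist might reflect more than feeding.

Take the raw totals and compute rel_depth = log2(IgA+ reads / IgA− reads). Plot it by feeding group and batch. Very little overlap between groups means the ranking is confounded and should be presented that way.

Once you have the rarefied indices, test rel_depth and batch using Euclidean PERMANOVA. Build one shortlist from index ~ feeding + rel_depth + batch + clinic + age + sex, and another omitting rel_depth, controlling the false discovery rate in each. Report both. The adjusted list isn't established as more accurate, and it could lose taxa with real coating differences.

Bootstrap the candidates and compare their direction across the three batches. Hold any that appear on only one list for follow-up. Spend the culture budget first on stable candidates that are more coated in breastfed babies under both models.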